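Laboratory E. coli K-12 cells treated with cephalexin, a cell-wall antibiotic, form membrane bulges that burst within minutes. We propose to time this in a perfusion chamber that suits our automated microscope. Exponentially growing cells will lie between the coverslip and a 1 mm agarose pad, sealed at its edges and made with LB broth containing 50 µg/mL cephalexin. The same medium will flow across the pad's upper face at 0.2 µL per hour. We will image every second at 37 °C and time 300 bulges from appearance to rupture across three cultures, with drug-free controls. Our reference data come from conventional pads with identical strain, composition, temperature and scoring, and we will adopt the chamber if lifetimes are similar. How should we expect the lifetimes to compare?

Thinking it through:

A bulge is membrane pushed through a gap in the cell wall, so its survival depends on mechanical support, osmotic conditions and continued growth. Does this chamber change any of those? Flow could tear an exposed bulge, but these cells lie beneath a millimetre of agarose, whose fine pores strongly resist bulk flow. The liquid passes over the far face at only 0.2 µL per hour, so shear at the cells should be negligible. They remain confined between gel and glass, as on conventional pads.

Could perfusion alter the chemistry instead? Small solutes diffuse through a millimetre of gel in roughly twenty minutes, so the cells are not chemically isolated. However, the incoming medium matches the pad, including its cephalexin, leaving no initial gradient in drug, salt or osmolarity. For scale, a pad one centimetre square would hold 100 µL, and the flow would replace just 0.2% of that each hour. That is too little to wash out protective ions or meaningfully refresh nutrients or oxygen. Drying could concentrate the medium and stabilize bulges, but sealed edges and a wetted upper face make that unlikely.

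Might the imaging distort the timing? One-second frames are fine for events lasting minutes, and the scoring is identical to the reference. Drug-free controls would reveal gross damage from illumination or mounting, and nothing described suggests a new stress peculiar to this chamber.

Could noise conceal an important difference? If the spread in lifetimes is about equal to their mean, 300 bulges give a standard error near 6%. Bulges from one culture are not fully independent, so the real uncertainty is somewhat greater, but three cultures should expose a large, consistent shift.

Lifetimes should be similar to those on conventional pads, within ordinary variation between cultures. I am fairly confident of this because the cells' immediate surroundings are essentially unchanged, and I would run the comparison as proposed.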